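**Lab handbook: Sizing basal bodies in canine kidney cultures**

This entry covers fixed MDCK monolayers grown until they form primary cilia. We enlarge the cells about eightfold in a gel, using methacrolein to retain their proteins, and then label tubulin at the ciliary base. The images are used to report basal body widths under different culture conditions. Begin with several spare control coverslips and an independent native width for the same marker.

1. **Anchor for 7–10 minutes in 0.1% (v/v) methacrolein at 37 °C.** Longer treatment may seem safer for retention, but it restricts expansion of centrioles, from which basal bodies form. Expect roughly a seventh less width after 20 minutes and a third less after three hours.
2. **Drain at once and wash three times in PBS, for five minutes each.** Leftover reagent prolongs the reaction.
3. **Cast the gel afterwards, then denature, expand, stain, and re-expand.** Anchoring during polymerization can leave gaps in tubulin labelling.
4. **Divide the mean width of about 20 end-on control basal bodies by the native width.** This gives their own expansion factor, which should equal the gel's. Gel size alone cannot reveal a structure that has lagged behind.
5. **If the two differ, run spares at 3, 7, 10, and 20 minutes, then tune denaturation.** Insufficient anchoring also reduces width, so select the closest match to the gel.
6. **Revalidate for each new target, fixative, or acrylate lot.** The window comes from limited centriole evidence and is only a starting point here.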